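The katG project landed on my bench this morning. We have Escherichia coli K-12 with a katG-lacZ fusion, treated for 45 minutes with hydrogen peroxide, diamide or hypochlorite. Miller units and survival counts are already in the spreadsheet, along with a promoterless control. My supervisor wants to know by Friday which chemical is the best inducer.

Ordinarily I would divide treated by untreated Miller units, but oxidants can damage LacZ itself, understating each response differently. Survival and promoterless controls miss this. I will rank by katG and lacZ mRNA instead, using quantitative RT-PCR with a steady reference. I cannot assume our doses cause damage, so I will test each for 45 minutes on extract from untreated LacZ-expressing cells and on a constitutive fusion strain. Miller units count only where neither extract activity against solvent nor that strain's activity per lacZ transcript falls beyond replicate scatter.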